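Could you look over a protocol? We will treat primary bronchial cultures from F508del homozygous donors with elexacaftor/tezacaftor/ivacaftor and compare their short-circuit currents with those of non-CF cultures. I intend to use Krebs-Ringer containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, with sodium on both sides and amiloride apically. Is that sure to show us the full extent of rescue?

It is the right setup, and you should expect a larger forskolin response than you would get without phosphate. That response won't necessarily be maximal or physiological, or a better guide to clinical benefit. Here is how I would proceed.

1. Make the solution with both salts at the amounts you give, and use it for treated, vehicle and non-CF cultures. Omitting phosphate lowers stimulated current from corrected F508del-CFTR with no detectable effect on wild-type, so a non-CF reference should not be expected to compensate.

2. Retain the apical sodium, and use amiloride at 10 μM to suppress sodium channel current. With your drug combination, phosphate enhances current in a sodium-containing apical bath but not in a sodium-free one. Sodium-coupled phosphate uptake is probably involved.

3. Set aside treated inserts from each donor to check your own system. Run them side by side with and without the phosphate salts, matching potassium, chloride and pH. The salts supply 4.88 mM potassium, which you will need to replace in the comparison bath.

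4. Let the current settle after amiloride and note the baseline. Add forskolin, wait for the plateau, and finish with CFTRinh-172.

5. Compare the inhibitor-sensitive currents between baths. More current with phosphate tells you that your readout depends on it.

6. Tabulate baseline and forskolin response separately. The triple combination causes a large rise in baseline current that does not depend on phosphate, so similar baselines do not show that the baths are equivalent.

7. Calculate percent of wild-type as 100 times the treated cultures' inhibitor-sensitive current divided by that of non-CF cultures in the same solution. State that the figure applies to that solution.

8. If you want to include older phosphate-free measurements, repeat them instead of scaling them up.

Go ahead with your recipe, and put the paired check into the first recording day.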